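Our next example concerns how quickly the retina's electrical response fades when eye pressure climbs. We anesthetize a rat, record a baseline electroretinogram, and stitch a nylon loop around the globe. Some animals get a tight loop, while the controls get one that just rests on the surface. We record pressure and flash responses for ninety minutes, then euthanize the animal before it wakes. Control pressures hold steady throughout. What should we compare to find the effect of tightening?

Compare the change from baseline in the tight group with the change in these controls, using one value per rat. That accounts for drift under anesthesia and for handling of the eye. If the animals were going to wear their loops for weeks, I would insist on visibly slack shams and weekly pressures, because a loop resting flat can cause hypertension within three to five weeks. But our experiment ends at ninety minutes, so that delayed rise has no time to develop. The flat loop serves perfectly well.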